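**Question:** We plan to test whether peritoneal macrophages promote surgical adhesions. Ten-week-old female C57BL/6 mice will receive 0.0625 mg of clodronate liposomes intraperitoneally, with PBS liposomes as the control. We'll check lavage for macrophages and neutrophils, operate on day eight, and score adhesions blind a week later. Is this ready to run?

**Best answer:** You are treating a whole animal and inspecting one compartment. Whenever an intervention disturbs a second process, that process's contribution gets booked to the intended target. Plant scientists meet this with streptomycin: given to stop chloroplast protein synthesis, it also slows a pigment conversion whose enzyme is made elsewhere, apparently indirectly.

Your spillover has a different, known route. Liposomes drain through lymph to blood and reach the liver's Kupffer cells, and omental macrophages appear partly depleted too. If either population encourages adhesions, you'll overrate the cavity's role.

Your dose empties the cavity of resident macrophages without overt neutrophilia, but also removes most Kupffer cells within 24 hours. Their replacements initially lack TIM4, so normal counts later prove little.

Sample lavage, liver and omentum at 24 hours, surgery and endpoint, reporting totals and TIM4-positive fractions. Add a depleted group given 100,000–200,000 purified congenic cavity macrophages on day eight, and move everyone's surgery later to allow engraftment. See whether adhesions return, and check whether donors also settle in the omentum.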